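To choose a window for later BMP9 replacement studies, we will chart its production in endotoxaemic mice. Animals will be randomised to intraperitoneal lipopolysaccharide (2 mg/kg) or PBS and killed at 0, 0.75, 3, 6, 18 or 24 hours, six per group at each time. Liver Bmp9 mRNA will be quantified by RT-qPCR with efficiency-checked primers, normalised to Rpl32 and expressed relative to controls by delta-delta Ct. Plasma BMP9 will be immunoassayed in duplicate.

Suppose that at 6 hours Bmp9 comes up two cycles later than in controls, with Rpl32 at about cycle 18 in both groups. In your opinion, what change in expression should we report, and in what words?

Rpl32 sits at about cycle 18 in both groups, so the two-cycle shift comes from Bmp9 itself, with no contribution from a moving reference. The delta-delta Ct is +2, and with primer efficiencies near 100%, relative expression is 0.25.

Could lipopolysaccharide simply have slowed liver transcription in general? A steady Rpl32 does not wholly exclude this, because ribosomal protein messages are long-lived and would outlast a short-lived transcript during a pause. However, the endotoxaemic liver at six hours is strongly inducing acute-phase genes while turning others down, so a blanket shutdown is a poor description of it. More importantly, the aim is to find when BMP9 supply falls. A quarter as much message is the same loss of template whether Bmp9 is affected alone or alongside many other genes. The distinction would matter for a claim about selective regulation, which choosing a replacement window does not require.

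I would report: "Six hours after lipopolysaccharide, liver Bmp9 mRNA, normalised to Rpl32, was approximately 25% of that in time-matched PBS controls, a 75% reduction (log2 fold change −2; six mice per group)." Add a confidence interval calculated from the individual animals' delta Ct values and then converted to fold change.

That is a substantial downregulation. The remaining time points will show its onset and any recovery, and the plasma measurements will show when the circulating protein needs replacing.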